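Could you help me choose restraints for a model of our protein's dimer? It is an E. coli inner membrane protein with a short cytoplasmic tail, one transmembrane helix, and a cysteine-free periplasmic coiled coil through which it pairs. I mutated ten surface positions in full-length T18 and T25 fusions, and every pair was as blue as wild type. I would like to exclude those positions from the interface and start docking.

Blue color arises whenever T18 and T25 meet often enough, and anchored fusions can stay blue despite weakened periplasmic contacts. Your restraints could therefore exclude the true interface.

Before docking, delete the tail and transmembrane helix. Fuse each tag to the N-terminus of the entire periplasmic region, adding no signal peptide, so that it stays cytoplasmic. Confirm a strong wild-type signal against empty vectors, retest each mutation in both partners, and immunoblot the negatives. Support for this approach is limited, so crosslink representative full-length variants in cells before turning the new results into restraints.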